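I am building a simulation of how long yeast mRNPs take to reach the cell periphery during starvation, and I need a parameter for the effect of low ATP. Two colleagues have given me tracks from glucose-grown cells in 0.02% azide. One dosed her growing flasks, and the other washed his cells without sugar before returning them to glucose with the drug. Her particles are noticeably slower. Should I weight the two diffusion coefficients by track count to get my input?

Keep them separate, because they represent different treatments. Direct dosing can produce about double the slowing seen after washing, perhaps through stronger cytosolic acidification. Averaging would build that handling effect into your ATP parameter.

Calculate 1 − K(treated)/K(untreated) from each colleague's diffusion coefficients, and simulate each case separately. Ask for both preparations side by side, with ATP, cytosolic pH and volume measured against starved cells. The washed preparation should better match starvation's ATP and pH, but confirm that. Even then, label the parameter as an azide response, since washed cells also acidify.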